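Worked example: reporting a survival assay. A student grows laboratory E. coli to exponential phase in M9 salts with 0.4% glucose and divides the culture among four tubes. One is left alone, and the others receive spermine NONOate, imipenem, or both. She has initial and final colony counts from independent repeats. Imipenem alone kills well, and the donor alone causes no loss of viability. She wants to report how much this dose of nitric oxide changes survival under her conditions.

The ordinary comparison of surviving fractions answers her question. Such a comparison can understate protection when enteric bacteria are tested in rich broth. There, cells appear to keep their proton motive force even while nitric oxide inhibits respiration, so the antibiotic goes on killing. A negative result from broth needs repeating in minimal glucose medium.

These cells, however, were grown and treated in M9 with glucose. Masking by rich broth cannot have occurred, and she needs no second medium before analyzing her counts. Her controls also establish that there is killing to prevent and that the donor is not itself lethal.

For every tube, she calculates S = final CFU / initial CFU. Within each repeat, she then takes log10(S with donor and imipenem / S with imipenem alone). Zero means no change, and one means tenfold greater survival. She reports the mean and its confidence interval, together with the strain, medium, doses and exposure time. Whether the value is large or small, it stands as the effect of that dose under those conditions.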